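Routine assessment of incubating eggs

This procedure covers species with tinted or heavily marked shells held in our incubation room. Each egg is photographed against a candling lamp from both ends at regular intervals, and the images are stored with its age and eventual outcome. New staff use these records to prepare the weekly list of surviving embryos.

1. Select age-matched references of known status, because appearance changes with development.

2. Judge primarily the air-cell margin at the blunt end, which loses definition as dead contents decay. Record sharp and smooth as alive, blurred as not alive, and poor photographs as unreadable. Do not require vessels or wait for blood rings. Markings can mask both, so a vessel requirement can condemn living embryos.

3. Settle borderline cases at the pointed end. An evenly dark shadow with a definite outline supports life. Size misleads because decayed yolk also looks large.

4. Determine from hatched eggs when the margin sharpens, since blur before then is uninformative. Distinguish infertile eggs, which also look blurred, by their lack of an early growing shadow.

5. Test scorers blind on new images, because evidence is limited and the margin alone is unvalidated. Calculate correct fractions for living and dead embryos separately, plus kappa. Compare features by logistic regression, accounting for scorer and egg.

6. Errors are expected, so before disposal have an experienced candler check for stalled growth, a mobile shadow, and fluid entering the air cell on gentle tilting.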